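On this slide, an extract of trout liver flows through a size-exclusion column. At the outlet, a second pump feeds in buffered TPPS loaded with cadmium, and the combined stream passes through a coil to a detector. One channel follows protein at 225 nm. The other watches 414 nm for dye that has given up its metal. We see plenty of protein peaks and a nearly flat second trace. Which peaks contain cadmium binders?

We cannot tell yet. Eluting proteins can hold on to liberated dye and shift its absorbance redward, away from the channel we are watching, so even a true binder can pass unseen. Put 0.1% SDS in the reagent line to suppress that association, and leave the column buffer free of detergent. Remember that merging dilutes the SDS. At your actual flow ratio, confirm that metal-free dye still reads at 414 nm with protein present and that the cadmium complex remains stable. Adjust the SDS if necessary, then inject again.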